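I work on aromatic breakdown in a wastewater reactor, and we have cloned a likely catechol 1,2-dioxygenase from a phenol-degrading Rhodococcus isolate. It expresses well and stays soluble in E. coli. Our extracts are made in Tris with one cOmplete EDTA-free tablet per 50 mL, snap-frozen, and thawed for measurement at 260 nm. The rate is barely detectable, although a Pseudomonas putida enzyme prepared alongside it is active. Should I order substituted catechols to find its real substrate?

Repeat the catechol assay on unfrozen extract made without the tablet before ordering anything. That inhibitor blend can take away nearly all the activity of a yeast catechol dioxygenase, and snap-freezing can inactivate it too. These hazards are established for only that enzyme, so I cannot say that your bacterial protein shares them, but checking costs one culture. Your Pseudomonas control may simply tolerate treatment that your candidate does not.

1. Mark the existing result as unresolved, with possible inhibitor interference. Set the frozen tubes aside, as buffer exchange may not rescue them.
2. Harvest new cells and make two equal portions. Disrupt one in cold Tris at pH 7.5 and the other in the same buffer with your usual tablet concentration. Keep EDTA out of both.
3. Measure both as soon as they are clarified. Use 50 mM Tris-HCl, pH 7.5, with about 0.5 mM catechol at 20-25°C, and take initial slopes at 260 nm. Include fresh empty-vector and Pseudomonas extracts.
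4. Deduct the empty-vector slope. Activity in U/mL is (corrected absorbance change per minute × reaction volume) / (16.8 × path length in cm × extract volume), using the same unit for both volumes.
5. Spike an aliquot of the tablet-free extract with the blend at your usual concentration. Hold it for your usual exposure time beside an unspiked aliquot, then read both.

If leaving out the tablet brings activity up and spiking brings it down, the gene works and your buffer was hiding it. Repeat any other negatives prepared that way. If both fresh extracts are equally active, freezing becomes the likely explanation.

Should a gel show proteolysis, screen individual inhibitors by the same comparison, or purify promptly and keep the desalted protein at 4°C. Should the fresh, tablet-free extract remain inactive, order those substrates, and examine iron incorporation and any tag as well.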